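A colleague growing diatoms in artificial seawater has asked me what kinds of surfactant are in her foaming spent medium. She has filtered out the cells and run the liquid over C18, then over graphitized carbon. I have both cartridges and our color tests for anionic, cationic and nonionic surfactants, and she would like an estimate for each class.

Merging the eluates tempts me, since the material is scarce. But anionics, mostly on C18, would hide cationics, mostly on carbon, and cationics would add false nonionic color. I'll make two extracts instead and give each all three tests, because the sorting is only partial. After subtracting blanks, I'll convert the readings to amounts, total them by class, and divide by the volume of medium. Algal compounds may behave differently from the few model surfactants behind this advice, so I'll check whether a cationic spike reads back properly in each extract.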